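Push an intervention too hard and it damages the preparation that was supposed to report on it. I've been reading about silencing inhibitory neurons with light in mouse cortex. Strong silencing can leave activity lastingly abnormal, possibly hiding those neurons' role in hearing. Finding that they make no difference then says little about a healthy brain.

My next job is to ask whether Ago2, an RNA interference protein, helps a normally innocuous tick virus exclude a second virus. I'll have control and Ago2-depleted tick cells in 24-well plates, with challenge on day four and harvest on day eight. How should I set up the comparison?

I too would be testing a component in a system that the treatment might wreck. Eight days of poorly restrained infection could be my bright light. Here, though, damage would lower challenger titres, replacing any lost exclusion and making Ago2 seem irrelevant.

I can only suspect this in ticks. In mosquito cells deficient in RNA interference, a benign insect-specific flavivirus can turn destructive and probably counterfeit exclusion, even with equal cell counts and matching challenge-only titres. I'll therefore add first-virus-only and mock wells for both cultures, with microscopy and MTT through day eight. Each exclusion value will sit beside its infected-to-mock viability. Until those viabilities are comparable, I won't write "Ago2 is not required".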